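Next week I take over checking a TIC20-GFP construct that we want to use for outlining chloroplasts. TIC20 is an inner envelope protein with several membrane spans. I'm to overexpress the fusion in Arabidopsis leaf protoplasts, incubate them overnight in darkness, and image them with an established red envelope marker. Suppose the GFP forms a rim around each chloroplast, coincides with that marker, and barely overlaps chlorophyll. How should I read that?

An overexpressed membrane protein, a dark night and little overlap with chlorophyll make me think of SCY1-GFP. That thylakoid fusion is imported in darkness but remains in the stroma, and it reaches its membrane when the protoplasts are incubated in light. The warning sign would be a membrane protein spread through the chloroplast interior, short of where it belongs.

Here, though, the destination is known to be the inner envelope, and in the result I'm supposing, the fusion is already at the envelope after darkness. There is no unfinished trip to the thylakoids to account for. Low chlorophyll overlap is just what an envelope protein should give, and the usual incubation is adequate.

I'll work through the check in this order.

1. I'll cotransfect TIC20-GFP and the red marker, and prepare cells with each construct alone, plus an untransfected sample.
2. I'll leave all of them in W5 overnight in the dark at our usual temperature.
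3. I'll choose intact cells with moderate fluorescence and set the detectors to avoid saturation.
4. I'll use the single-construct and untransfected cells as references to unmix GFP, the red marker and chlorophyll.
5. I'll take sections through the middle of the chloroplasts and draw intensity profiles across them. The green and red peaks should coincide at the edges, with chlorophyll between them.
6. I'll confirm that the pattern holds across cells and in another transfection.

The match with the marker is the deciding evidence, because poor chlorophyll overlap by itself could mean either stroma or envelope. These images won't resolve the inner membrane from the outer one or prove insertion, but an outline marker doesn't require that.

If I see the matching rims, I'll record the fusion as correctly located at the envelope and approve it for use with our normal dark incubation.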